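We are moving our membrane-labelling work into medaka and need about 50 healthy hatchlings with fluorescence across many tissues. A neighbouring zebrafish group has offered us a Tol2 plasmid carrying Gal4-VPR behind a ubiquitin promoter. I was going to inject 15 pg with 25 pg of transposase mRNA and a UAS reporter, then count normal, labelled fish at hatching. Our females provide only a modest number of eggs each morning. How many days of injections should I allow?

Settle the driver before fixing the calendar. In zebrafish, that recipe is expected to be almost completely lethal by day five, while most embryos tolerate QF-VPR. The two share VPR, so the blame falls on Gal4's DNA-binding domain. Medaka may behave differently, and you will have to check directly.

Obtain QF-VPR with a QUAS reporter as your leading candidate. Compare both drivers at 1, 3, 7.5 and 15 pg, holding the promoter and transposase constant. Accumulate roughly 100 embryos per condition over several collections. Do not economise by dropping transposase, which would probably hide any toxicity. Include a transposase-only group and a frameshifted driver with transposase to separate protein effects from injection damage.

Follow deaths, malformations and membrane brightness all the way to hatching, since medaka develop more slowly than zebrafish. For the best condition, divide 50 by the healthy, labelled fraction, add a cushion, and divide by your daily egg supply.

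If a driver leaves hardly any usable fish, replace it or make its expression inducible. More mornings at the injector would probably just collect weak expressers.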